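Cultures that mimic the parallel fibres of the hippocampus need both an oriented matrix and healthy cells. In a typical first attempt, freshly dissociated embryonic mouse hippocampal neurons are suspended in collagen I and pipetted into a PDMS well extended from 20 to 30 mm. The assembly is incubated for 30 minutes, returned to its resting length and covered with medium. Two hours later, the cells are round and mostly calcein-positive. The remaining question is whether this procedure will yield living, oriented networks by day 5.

It probably will not, because the mould was relaxed after the gel had set. Expect few survivors by day 3 and little outgrowth. A rounded shape does not protect the neurons, and a two-hour stain comes too early to reveal the loss. These gels should be recast.

The essential change is to release the strain just as fibrils begin to appear. Short fibrils seem to rotate in the liquid and act as templates for further growth, whereas a completed network buckles and probably passes damaging stress to the cells. With early release, even a 50% stretch is compatible with survival.

1. Prepare a well about 0.35 mm deep in 1 mm PDMS. Coat it for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse and dry it.
2. Extend it by 30–40%, here to 26–28 mm. Further stretch adds little alignment.
3. Fill it with ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml. Fill an unstretched control too.
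4. **Wait about five minutes at room temperature, then release.**
5. Complete gelation for 30 minutes at 37 °C and add medium.
6. On day 3 or later, compare survival with the control by live/dead staining and a metabolic assay.
7. At several depths, measure fibril and neurite angles θ from the line perpendicular to the stretch, and average cos(2θ). The score is zero for no net alignment and one for perfect alignment.

Because temperature, pH, concentration and batch alter gelation speed, calibrate the wait with labelled collagen and adopt the shortest one that aligns well. Random fibrils suggest premature release, while buckling and surface wrinkles suggest delay. Waits of up to 15 minutes can orient fibrils, but the latest time that spares neurons is unknown. The evidence for delayed death is qualitative and covers one neuron type at 50% stretch, so retain step 6 whenever conditions change.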